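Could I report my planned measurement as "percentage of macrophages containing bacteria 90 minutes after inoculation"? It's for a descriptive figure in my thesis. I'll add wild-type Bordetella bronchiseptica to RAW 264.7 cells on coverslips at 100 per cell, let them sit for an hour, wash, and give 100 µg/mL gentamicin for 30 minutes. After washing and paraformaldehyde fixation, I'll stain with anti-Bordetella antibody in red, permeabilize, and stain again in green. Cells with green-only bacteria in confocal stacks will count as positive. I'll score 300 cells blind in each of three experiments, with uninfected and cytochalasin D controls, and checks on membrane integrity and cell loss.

One hundred bacteria per macrophage is a large excess, although only a fraction will reach the monolayer in an hour without centrifugation. Surface-bound organisms could still outnumber internal ones. Would they be miscounted? They are accessible to the first antibody and will carry red, so the green-only criterion excludes them. The cytochalasin D control indicates how much apparent uptake comes from incomplete outside staining, and uninfected cells establish the background.

Is thirty minutes of gentamicin enough? Even a small surviving fraction could distort a colony count, but here an external bacterium stains red whether alive or dead. Likewise, internal bacteria killed during so short an experiment should mostly retain their antigen. The word "containing" makes no claim about viability or about everything ever ingested.

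The process fast enough to matter is cytotoxicity. Wild-type B. bronchiseptica can damage macrophages through type III secretion on this timescale at this dose. Leaky cells could admit the first antibody, and heavily infected cells could detach, both lowering the score. That is a real risk, but the planned membrane integrity and cell loss checks address exactly those two routes, so another control would duplicate them.

Are the numbers adequate? With 300 cells, the binomial standard error is at most about three percentage points per experiment, probably less than the variation between days. Three blind-scored experiments suit a descriptive figure, and counting more cells would gain little. The clock also agrees with the label, since sixty minutes of exposure plus thirty of gentamicin gives ninety, with washes adding little.

Yes, report it as "percentage of macrophages containing bacteria 90 minutes after inoculation", using the protocol you describe.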